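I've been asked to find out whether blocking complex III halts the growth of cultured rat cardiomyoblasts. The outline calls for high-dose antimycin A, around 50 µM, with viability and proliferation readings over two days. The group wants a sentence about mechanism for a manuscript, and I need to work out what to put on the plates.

The obvious start is to dissolve one vial and repeat the assay until the error bars are small. That would only tell me about the vial. In these cells at this dose, arrest depends on the lot, with some suppressing DNA synthesis and others allowing largely normal proliferation. An oxidative marker won't rescue the argument, since both kinds raise peroxiredoxin hyperoxidation similarly.

What I need most, then, is several lots from different suppliers, tested together in one batch of serum. I'll give four wells to each, with DMSO as the reference and 10 µM rotenone as an arrest control. MTT also reflects metabolism and cell mass, so I'll add nuclear counts and a 30-minute BrdU pulse at 24 and 48 hours.

I can't settle a disagreement by majority, because an arresting lot might just inhibit more completely. My first follow-up would be titrating each against oxygen consumption and trying myxothiazol.

I'll order three lots today, report each on its own, and hold the mechanism sentence until I have that comparison.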